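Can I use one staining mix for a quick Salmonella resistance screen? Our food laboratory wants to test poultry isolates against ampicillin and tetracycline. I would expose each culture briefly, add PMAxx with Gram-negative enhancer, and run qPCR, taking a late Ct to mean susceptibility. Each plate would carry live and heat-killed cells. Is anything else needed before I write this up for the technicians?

Check the mix separately for each antibiotic first. In E. coli, enhancer can push ampicillin-exposed resistant cells down to the heat-killed signal, while leaving it out makes tetracycline-susceptible cells appear resistant. The working choices there are dye alone for ampicillin and dye with enhancer for tetracycline. That is a reason to test both options in Salmonella. Your proposed controls would miss the trouble because neither contains drug.

Take a known resistant and a known susceptible Salmonella strain for each antibiotic, and incubate them with and without it. Divide every suspension among 25 µM PMAxx, the same dye plus 1× enhancer, and a no-dye reference. After dark incubation, illumination and extraction, calculate ΔCt = Ct with dye − Ct without dye. You want a large shift only in the exposed susceptible strain, with the exposed resistant strain resembling live cells.

Write the condition that achieves this into your procedure, and require both drug-exposed strains on every plate. Use broth microdilution for any antibiotic where neither condition works.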